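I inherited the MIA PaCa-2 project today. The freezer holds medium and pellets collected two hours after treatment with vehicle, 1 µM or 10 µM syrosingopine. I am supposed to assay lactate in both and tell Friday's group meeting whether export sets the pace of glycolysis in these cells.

Above all, I must compare sustained output with measured permeability while tracking intracellular pH. Lactate build-up can restore efflux later, and slight acidification slows glycolysis by itself, so these samples cannot decide.

I'll collect 16-hour slopes, excluding any lag. For permeability, I'll load lactate, wash it out with drug present, and calculate initial alkalinisation rate × intrinsic buffering capacity ÷ ([H⁺]in[lactate]in). Unchanged flux despite lower permeability means compensation, while proportional falls at steady pH support export limitation.

Pancreatic lines can compensate, but results elsewhere are mixed, so I'll check ours, including its lactate tolerance.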